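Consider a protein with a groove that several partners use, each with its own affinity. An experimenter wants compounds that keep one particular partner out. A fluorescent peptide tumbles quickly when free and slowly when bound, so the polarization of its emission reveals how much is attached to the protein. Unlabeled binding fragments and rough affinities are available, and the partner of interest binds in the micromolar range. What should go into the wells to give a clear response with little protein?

At equilibrium, the tracer's bound fraction is f = p/(Kd + p), where p is free protein. Adding the protein bound to total tracer L gives total protein P = Kd × f/(1 − f) + f × L.

At half binding with dilute tracer, P therefore approximates Kd. A weak tracer costs either signal or protein. Yet any competitor for the groove lowers p, whichever partner carries the dye.

So label the tightest partner that stays soluble when labeled. Leave the peptide of interest unlabeled, avoiding dye-induced insolubility, and require it to displace the tracer as your positive control.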